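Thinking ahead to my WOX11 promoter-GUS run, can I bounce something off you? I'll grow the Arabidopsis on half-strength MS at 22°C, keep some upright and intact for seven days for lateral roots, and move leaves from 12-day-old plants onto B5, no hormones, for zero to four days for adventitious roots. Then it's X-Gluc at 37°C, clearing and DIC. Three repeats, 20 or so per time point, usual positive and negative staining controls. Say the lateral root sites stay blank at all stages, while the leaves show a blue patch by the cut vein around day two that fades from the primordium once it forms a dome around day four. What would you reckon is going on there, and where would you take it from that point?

A detached leaf sends its own auxin towards the cut, where it accumulates around the vein. A patch there on day two fits WOX11 coming on as competent cells become root founders, and its loss from the dome fits it switching off as they form a primordium. GUS lingers, so transcription probably stops before the blue fades.

Could B5 versus half-strength MS explain the contrast? The salts and vitamins differ, but neither supplies hormones. The signal is also confined to a few cells and rises and falls on unchanged medium, tracking their development. That makes the recipe an unlikely explanation.

I'd read WOX11 as marking an early founder cell step in adventitious rooting that lateral roots on your intact seedlings don't appear to use. Next, block auxin transport with NPA, which should remove the patch, and try restoring it with IAA. Then test function with wox11 wox12 mutants or WOX11-SRDX, expecting poorer rooting from leaves with lateral roots largely unaffected.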